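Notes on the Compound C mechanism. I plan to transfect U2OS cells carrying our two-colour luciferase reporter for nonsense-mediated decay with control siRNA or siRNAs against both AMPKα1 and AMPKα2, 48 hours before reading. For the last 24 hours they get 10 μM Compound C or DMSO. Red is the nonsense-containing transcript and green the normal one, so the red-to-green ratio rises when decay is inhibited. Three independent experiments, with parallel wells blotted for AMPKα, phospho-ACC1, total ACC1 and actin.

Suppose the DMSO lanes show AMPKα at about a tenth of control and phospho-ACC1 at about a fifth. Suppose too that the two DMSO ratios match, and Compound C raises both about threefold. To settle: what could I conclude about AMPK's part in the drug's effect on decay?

Compound C competes with ATP to inhibit AMPK, but at 10 μM it inhibits many other kinases too. The siRNAs lower AMPK activity by a separate route, with phospho-ACC1 relative to total ACC1 reporting how much is left. If the drug blocks decay by inhibiting AMPK, knockdown should raise the red-to-green ratio by itself and leave less for the drug to do.

Knockdown is incomplete, so could the remaining tenth of the kinase be carrying the whole response? For that to work, decay would have to be untouched by losing roughly 80% of AMPK signalling, then fail sharply when the drug removed some of the remainder. The drug would also have to push control cells past that same threshold, starting from about ten times as much kinase, and produce the same final ratio. That is a lot to ask of an ATP-competitive inhibitor that often suppresses ACC phosphorylation only partly in cells at this dose. I would expect a real dependence to show as a raised baseline or a changed drug response, and neither appears. The planned blots will also let me compare the two treatments directly: if Compound C alone lowers phospho-ACC1 no further than the siRNAs do, even the threshold explanation loses its footing.

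The other features of the design support a straightforward reading. Both catalytic isoforms are targeted, so one cannot cover for the other, and the fall in phospho-ACC1 shows that function has been lost along with protein.

Provided the pattern holds across the three experiments, I can conclude that Compound C inhibits decay of this reporter in U2OS cells independently of AMPK inhibition, and that normal AMPK activity is not needed to sustain the reporter's decay. The effect should be attributed to another action of the drug, which this experiment does not identify.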